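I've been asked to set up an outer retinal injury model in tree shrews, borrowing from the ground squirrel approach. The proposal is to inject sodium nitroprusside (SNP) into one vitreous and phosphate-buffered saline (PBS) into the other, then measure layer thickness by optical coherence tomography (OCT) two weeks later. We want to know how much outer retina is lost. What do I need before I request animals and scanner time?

The saline eye shares an animal with the SNP eye. In active-season 13-lined ground squirrels given 30 μL of 1.2–1.5 mM SNP, about half of the opposite, PBS-injected eyes are damaged too, sometimes just as badly. PBS alone doesn't do that. SNP's effect probably reaches the second eye, by a path nobody has pinned down. I don't know whether tree shrews behave similarly, but if they do, subtracting one eye from the other could erase a real lesion.

So I need baseline scans of both eyes at several locations I can find again. From day 14 onward, I'll calculate loss as baseline minus current thickness at each location, and report the saline eye as a result in itself.

To check this species, I'll pilot a damaging dose, leaving half the fellow eyes uninjected and giving the rest PBS from a dedicated syringe. Both eyes get scanned beforehand and on days 1 and 14.

I'll book baseline sessions for every shrew and request extra animals to randomize to vehicle alone.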